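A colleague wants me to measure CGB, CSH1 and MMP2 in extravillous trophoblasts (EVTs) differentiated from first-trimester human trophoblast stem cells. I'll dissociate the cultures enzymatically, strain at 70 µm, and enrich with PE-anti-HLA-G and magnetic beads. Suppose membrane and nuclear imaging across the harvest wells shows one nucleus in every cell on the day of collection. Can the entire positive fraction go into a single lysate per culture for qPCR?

I should lyse the whole positive fraction and run the qPCR as planned. The concern with HLA-G selection arises when the input contains syncytium, as digested first-trimester villi do. Multinucleated fragments can then end up alongside EVTs, and their plentiful CGB transcripts get attributed to the wrong cells. My input is a culture in which imaging of the very wells being harvested shows only mononucleated cells. There is no syncytium to break up, so picking or finer straining would serve no purpose.

First, I'll dissociate each independent culture, stop the enzyme, pass the suspension through the 70 µm strainer and count viable cells. I'll set aside a little unselected material so that I can judge enrichment.

Next, I'll label with PE-anti-HLA-G in cold buffer, wash, add anti-PE beads according to the supplier's instructions and wash again. I'll load the column on the magnet, rinse out unbound cells, take it off the magnet and elute. A small sample will go to the cytometer for the routine check of the PE-positive proportion.

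Then I'll pellet the rest, lyse it, extract RNA with a DNase treatment and reverse-transcribe equal amounts from each sample. The plate will carry CGB, CSH1, MMP2, HLA-G and stable reference genes, together with no-template and no-reverse-transcriptase controls. For each target, I'll subtract the mean reference Ct from the target Ct and compare those values across cultures.

When I read the results, I expect high HLA-G and MMP2 if differentiation has worked. CSH1 would be no reason to suspect contamination, because EVTs themselves can express it, as they can several PSG genes. I'll keep the standard protocol and report the measurements, including any CGB, as expression by the selected mononucleated cells.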